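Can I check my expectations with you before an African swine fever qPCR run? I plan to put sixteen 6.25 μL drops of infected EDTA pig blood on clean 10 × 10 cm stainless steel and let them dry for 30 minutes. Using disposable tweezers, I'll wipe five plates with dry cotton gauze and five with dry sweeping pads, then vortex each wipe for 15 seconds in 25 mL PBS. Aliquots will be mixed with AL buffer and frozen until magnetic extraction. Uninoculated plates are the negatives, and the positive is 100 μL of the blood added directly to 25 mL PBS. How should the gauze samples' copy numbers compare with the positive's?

Expect the gauze samples to come out well below the positive, perhaps tenfold or more as a rough guess. Both use 100 μL of blood and 25 mL PBS, so complete recovery would make them equal. But would dry gauze lift it all? Drops that small will have largely dried onto the steel in 30 minutes, and with nothing to redissolve them, you'll only collect loose flakes and any damp residue. The cotton will then retain some of that, while the positive suffers neither loss. Dry pads have the same pickup problem, so low counts would understate the contamination. I'd add plates wiped with PBS-moistened gauze, keeping the total volume at 25 mL.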